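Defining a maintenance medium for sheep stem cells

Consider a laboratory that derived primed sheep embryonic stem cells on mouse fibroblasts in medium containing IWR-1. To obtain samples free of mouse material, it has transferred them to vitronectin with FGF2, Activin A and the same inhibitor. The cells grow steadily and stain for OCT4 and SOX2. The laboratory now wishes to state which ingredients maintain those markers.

Retest the inhibitor in the new environment, because it may have been countering WNT from the feeders. Grow two lines with 2.5 µM IWR-1, 3 µM CHIR99021 (a WNT activator), both or neither, and stain after four to five passages. Marker loss only with CHIR99021 alone means that the cells remain WNT-sensitive but need no inhibitor over that period. Bovine cells can behave this way on vitronectin with FGF2 and Activin A, despite needing IWR-1 on feeders. Findings vary among laboratories and may not extend to sheep, so check before omitting it.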